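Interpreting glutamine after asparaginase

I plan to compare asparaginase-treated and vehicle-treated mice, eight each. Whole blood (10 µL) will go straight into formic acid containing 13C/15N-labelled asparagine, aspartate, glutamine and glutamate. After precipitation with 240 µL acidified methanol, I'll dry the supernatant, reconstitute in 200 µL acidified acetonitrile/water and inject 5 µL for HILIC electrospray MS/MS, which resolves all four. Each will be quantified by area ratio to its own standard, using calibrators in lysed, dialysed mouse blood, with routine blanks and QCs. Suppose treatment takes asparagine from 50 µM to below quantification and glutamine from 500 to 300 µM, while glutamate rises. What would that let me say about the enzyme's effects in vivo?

Let's start with what could happen between mouse and detector. The drug comes out with the blood, and at roughly 1 U/mL it can hydrolyse up to 1,000 µM asparagine per minute, clearing 50 µM in seconds. Its glutaminase activity is typically only a few percent of that, so losing 200 µM glutamine would take minutes or longer. We go straight into formic acid, which stops the enzyme on mixing, and then precipitate it. That leaves very little time for glutamine loss. Asparagine is more sensitive to delay, but an enzyme that fast would already have depleted it in the circulation. Normal labelled asparagine recovery in treated samples would confirm that the quench holds.

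Could leftover blood components distort ionisation? We inject 5 of 200 µL, equivalent to about 0.25 µL blood. That carries roughly 125 pmol glutamine and 12 pmol asparagine in controls, against some 40 nmol of salt, so suppression is plausible. However, 13C/15N standards coelute with their analytes and are suppressed equally. If both signals halve, the ratio stays put. To fake our glutamine result, we would need a 40% shift between chemically near-identical partners, only in treated mice, whereas any residual bias should be a few percent. Severe suppression could cost sensitivity, but we would see the standard's peak collapse too.

Acid and drying can also degrade some glutamine, but its standard shares those losses, and both groups get the same handling. Chromatographic separation keeps the amides from being mistaken for their acids.

So we can say that treatment depletes circulating asparagine to below our quantification limit and lowers whole-blood glutamine by about 40% in vivo at the sampled time. The glutamate rise fits the enzyme's glutaminase activity, although we shouldn't expect a mole-for-mole match, because tissues continually supply glutamine and clear glutamate.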